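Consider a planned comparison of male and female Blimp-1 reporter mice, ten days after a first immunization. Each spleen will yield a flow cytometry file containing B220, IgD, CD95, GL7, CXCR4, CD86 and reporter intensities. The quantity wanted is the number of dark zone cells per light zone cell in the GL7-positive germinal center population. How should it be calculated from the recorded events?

Every recorded event carries its own marker values, so a gate biases a count only when it drops members of the target population or admits outsiders. A GL7 gate does drop members when the target is all mutated reporter-positive cells, because some bright ones have little or no GL7. Here the target is itself GL7-positive.

Let N be the number of live, single, B220-positive, IgD-low, CD95-positive, GL7-positive events. Let d be the proportion that are CXCR4-high and CD86-low, and l the proportion that are CXCR4-low and CD86-high. The dark zone count is then Nd and the light zone count is Nl, giving

R = Nd ÷ Nl = d ÷ l.

Now suppose the file also holds M reporter-bright cells outside the GL7-positive population. M appears in neither count, so R is the same however large M is and however mutated those cells are. Including them would produce a ratio for a different population.

Apply the ordinary GL7-positive gate with consistent zone boundaries, calculate R for each mouse, and compare the sexes on those values.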